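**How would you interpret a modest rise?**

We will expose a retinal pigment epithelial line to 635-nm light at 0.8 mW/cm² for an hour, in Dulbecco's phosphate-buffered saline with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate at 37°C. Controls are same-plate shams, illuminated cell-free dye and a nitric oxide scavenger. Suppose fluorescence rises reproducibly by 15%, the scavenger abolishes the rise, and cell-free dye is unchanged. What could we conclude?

**Best answer**

Many people would worry that light acts directly on the dye, but your cell-free control would answer that.

Moving cells from medium into saline also raises the question of nutrition, since a missing or unsuitable fuel can distort a metabolic response. In this assay, omitting substrate erases the light effect, and using succinate turns it into a fall of about 20%.

That requires the fuel to be left out or swapped, and yours is neither. With 8 mM pyruvate at this wavelength and dose, a rise of about 15% is the expected response in these cells. You could conclude that red light increases their intracellular nitric oxide signal under your stated conditions. Keep the buffer as planned, and report raw fluorescence together with percent change from sham.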